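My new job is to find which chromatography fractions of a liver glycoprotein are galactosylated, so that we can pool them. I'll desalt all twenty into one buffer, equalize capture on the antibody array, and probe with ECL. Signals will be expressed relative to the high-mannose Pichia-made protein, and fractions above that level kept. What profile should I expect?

The salt gradient would be most people's concern, but desalting deals with it.

I'm less sure about dividing everything by a supposed negative. If a yardstick has activity of its own, real effects get scaled down. Fly researchers see this when an inactivated synaptic blocker slightly alters neuronal branching, perhaps through residual function, and masks subtle changes.

With the yeast protein as my yardstick, the peak could look too narrow or never cross the line, and I'd discard good fractions. Such protein can bind ECL, GSL-1 and EEL without detectable galactose, beating a galactosylated form on ECL. Mannose may be why. Labs don't all find this, so I'll compare ours with buffer spots.

I'll also treat fraction aliquots with β1-4-galactosidase, beside mock digests, verifying removal and capture. I'll pool only fractions that lose signal on digestion and, undigested, exceed the digested mean plus three standard deviations.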